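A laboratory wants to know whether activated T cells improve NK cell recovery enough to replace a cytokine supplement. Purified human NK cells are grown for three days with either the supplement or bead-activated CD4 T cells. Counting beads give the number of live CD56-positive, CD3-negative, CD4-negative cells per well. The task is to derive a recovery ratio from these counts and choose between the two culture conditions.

Only one arm exposes NK cells to activated T cells, yet both are counted by the absence of T cell markers. Exposed NK cells can gain CD3, and by day three most may be CD4-dim.

Let M be the true NK count in mixed wells, S the count with supplement, and f the fraction rejected for these markers. The mixed wells yield (1 − f)M, while the supplemented wells yield approximately S. Hence:

Observed ratio = (1 − f) × M/S.

If f were one half, a true doubling would look like no benefit. The gated counts cannot separate f from M, so we need an identifier assigned before contact.

Repeat the culture with purity-checked NK cells labelled before mixing, using 5 µM CFSE for 10–15 minutes at room temperature, followed by quenching and washing. Dissociate with EDTA, count live CFSE-positive singlets in both arms, and confirm CD56. This gives M/S directly, provided divided cells remain brighter than unlabelled T cells.

Because f is poorly characterised, measure it for each donor by applying the old gate to the labelled population.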